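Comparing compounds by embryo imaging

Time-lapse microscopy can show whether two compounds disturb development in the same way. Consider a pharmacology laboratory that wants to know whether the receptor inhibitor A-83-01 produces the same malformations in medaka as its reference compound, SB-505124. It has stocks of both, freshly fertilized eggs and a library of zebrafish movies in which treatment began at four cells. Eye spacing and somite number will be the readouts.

The four-cell start comes from zebrafish and does not transfer. Medaka exposed to SB-505124 before becoming blastulae have been reported to disintegrate, which would leave no reference phenotype. Apply it at stages 10–11, at only 7.5 µM, and expect intact embryos with somite loss, severe neural defects and often a single eye.

Evidence for this restriction is limited and does not cover A-83-01. For that compound, test several concentrations at each of several starting stages, recording disintegration separately from malformation. Compare the compounds only under conditions that leave embryos whole.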